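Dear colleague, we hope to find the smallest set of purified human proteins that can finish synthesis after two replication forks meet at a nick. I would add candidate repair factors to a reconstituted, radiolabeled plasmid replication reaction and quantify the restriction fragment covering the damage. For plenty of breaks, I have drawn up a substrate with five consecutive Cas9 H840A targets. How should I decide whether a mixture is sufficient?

Build a one-target version before you reject any mixture. In Xenopus egg extract, converging forks break efficiently at five H840A targets without detectably completing synthesis, while a lone target gives fewer breaks and detectable, highly variable synthesis. Whether that carries over to purified human proteins is unsettled, but if so, you could discard a sufficient set of factors.

Run both plasmids in your fullest mixture, in several independent experiments, each with nuclease-dead Cas9 as its control. From early undigested samples, calculate the collapsed fraction f = 2L/(L + C), using the linear (L) and circular (C) monomer signals. In the late digest, normalize the damage-spanning fragment to one Cas9 cannot nick and then to the dead control. No repair predicts 1 − f/2, adjusted for replication efficiency. Divide any excess by f/2 to compare repair per collapse, and characterize smears or shifted bands before scoring a negative.

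If the array clearly rises above baseline and equals the single target, screen with it. If it falls short of the single target, screen your factors on the one-target plasmid.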